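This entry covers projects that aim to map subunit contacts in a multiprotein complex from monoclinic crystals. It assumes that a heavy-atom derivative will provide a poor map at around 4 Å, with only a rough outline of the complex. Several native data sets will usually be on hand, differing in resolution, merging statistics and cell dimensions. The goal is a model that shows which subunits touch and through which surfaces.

1. Average across crystals first with the closest-cell non-isomorphous native, checking multiplicity and outer-shell I/σ. In a two-domain cubic case, such a partner helps, while the sharpest, shrunken crystal reportedly gives indecipherable maps.
2. Repeat identically with your sharpest native and without a partner, because that result may not extend to complexes.
3. Keep the better connected map if either partner helps. Otherwise recheck indexing, hand, mask and phases.
4. If the close cell wins, place each domain's averaged density in the sharpest crystal by molecular replacement. Contacts need detail, so model them there.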